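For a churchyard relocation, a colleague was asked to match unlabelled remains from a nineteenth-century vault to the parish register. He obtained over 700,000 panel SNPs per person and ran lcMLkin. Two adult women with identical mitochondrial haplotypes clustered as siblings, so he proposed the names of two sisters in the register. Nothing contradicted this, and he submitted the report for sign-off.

The names are premature. An overestimated k0, the unshared genome fraction, can make a mother and daughter cluster this way, and neither abundant SNPs nor a consistent tree excludes that. Please add ancIBD segments after separate GLIMPSE imputation, plus smoothed mismatch profiles for every autosome. Sisters should share about three quarters of the genome, with long regions at half, three quarters and all of the unrelated mismatch rate. Almost unbroken sharing, with mismatch level at three quarters, means mother and daughter. Unless both checks agree, certify only first-degree kinship.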